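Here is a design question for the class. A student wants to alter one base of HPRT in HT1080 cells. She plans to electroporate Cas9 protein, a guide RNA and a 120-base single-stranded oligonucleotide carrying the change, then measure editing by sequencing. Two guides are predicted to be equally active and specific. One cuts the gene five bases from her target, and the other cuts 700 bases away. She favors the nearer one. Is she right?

She is. Some of you may hesitate because there is a setting, with this same gene and cell line, where edits near a cut are often lost. It involves a plasmid donor that is opened within its homology and inserts whole. For that job, you deliver the plasmid as a circle, supply I-SceI in the cell, and leave about 0.5 to 1.2 kb between cut and edit.

Now ask which molecule our student is cutting. It is the chromosome. Her oligonucleotide stays intact, and the sequence being replaced around the break is the old chromosomal sequence, exactly what she wants to lose. Copying from an oligonucleotide falls off steeply with distance, so the usual aim is to cut within about ten bases of the change. A 120-base donor could not even span the gap to a break 700 bases away.

She should follow ordinary Cas9 practice, adding a silent change to prevent recutting if her edit does not already do so. Tell her to order the guide that cuts five bases away.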